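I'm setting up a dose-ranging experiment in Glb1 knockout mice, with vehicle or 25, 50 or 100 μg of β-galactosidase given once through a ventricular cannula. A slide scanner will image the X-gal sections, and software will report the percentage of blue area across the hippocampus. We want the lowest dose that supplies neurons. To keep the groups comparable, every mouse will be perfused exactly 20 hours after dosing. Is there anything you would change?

Change the shared endpoint to 48 hours. At 20 hours, activity lies mainly around vessels, and hippocampal neurons need about two days to become visibly positive. Your scanner could produce a tidy dose curve that describes only perivascular enzyme.

If you can afford another cohort, collect it at 72 to 96 hours and include the low doses. The onset is only roughly known and may vary with dose, so this checks for slower arrival. Waiting should cost little. The retained fraction after time t is 2^(−t/H), and a half-life H of nine days, borrowed from fibroblasts, leaves about three quarters after four days.

Next, have the software measure neuronal layers, including CA3, with vessels masked out and reported separately. Set background from the vehicle knockouts and confirm the expected pattern on wild-type sections. Where a dose stains only vessels, test it later before calling it too low.

Finally, blot some spare tissue. Enzyme that is mostly about 20 kDa smaller than the precursor supports lysosomal arrival, though it cannot identify the cell type.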